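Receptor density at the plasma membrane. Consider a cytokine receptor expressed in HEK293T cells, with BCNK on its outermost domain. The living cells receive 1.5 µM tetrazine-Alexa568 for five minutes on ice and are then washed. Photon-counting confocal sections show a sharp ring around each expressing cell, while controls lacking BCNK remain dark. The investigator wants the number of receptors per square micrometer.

The reaction took place on living cells, where solution kinetics overpredicts labeling. A burst lasting 1-2 minutes fades to a crawl, leaving roughly one receptor in five labeled. Longer or warmer incubation adds little, and extra dye risks damage.

Add a cytoplasmic eGFP reference. Measure molecular brightness B for eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy, then compute each membrane count as N = mean counts / (dwell time × B), dividing eGFP's by 0.8. Efficiency is N(dye) / N(eGFP), and density is N(eGFP) per observed membrane area. Yields vary between laboratories, so verify yours.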